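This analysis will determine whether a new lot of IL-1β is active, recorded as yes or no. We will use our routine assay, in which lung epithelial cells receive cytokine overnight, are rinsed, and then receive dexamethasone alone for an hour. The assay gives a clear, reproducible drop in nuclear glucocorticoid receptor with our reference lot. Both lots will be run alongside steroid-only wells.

Removing IL-1β before the steroid causes trouble when it erases the visible drop and makes active cytokine seem inactive, as happens in A549 cells. Our assay already shows a dependable drop after rinsing, and we need only a yes or no, so we will run it unchanged.

For each lot, we will calculate 100 × nuclear intensity / steroid-only nuclear intensity, with a 95% confidence interval across independent runs. With the reference lot showing its usual drop, we will record the new lot as active if its interval lies wholly below 100.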